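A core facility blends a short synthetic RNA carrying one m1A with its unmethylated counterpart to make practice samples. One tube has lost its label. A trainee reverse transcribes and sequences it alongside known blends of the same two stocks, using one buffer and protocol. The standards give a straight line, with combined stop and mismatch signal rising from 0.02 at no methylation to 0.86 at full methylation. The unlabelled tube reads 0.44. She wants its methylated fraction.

Question 1. When would a curve like this be an unsafe guide to m1A occupancy?

Answer. It would be unsafe if applied to a different template, such as a site within native rRNA, even one with matching flanks. Reverse transcriptase leaves no trace at some methylated residues, and the proportion missed depends on the site. A low reading could then reflect poor detection of abundant m1A.

Question 2. Does that concern apply to this tube?

Answer. It does not. The unknown and the standards consist of the very same two RNAs, processed together. A methylated molecule has the same chance of being detected in every tube, and the slope already accounts for those that are missed. Ordinary interpolation is appropriate, and mass spectrometry is unnecessary for identifying the blend.

Question 3. What should the trainee write on the new label?

Answer. She should subtract the blank and divide by the range of the curve: (0.44 − 0.02)/(0.86 − 0.02) = 0.50. The tube is about 50% methylated, with the usual uncertainty from pipetting and the fit.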